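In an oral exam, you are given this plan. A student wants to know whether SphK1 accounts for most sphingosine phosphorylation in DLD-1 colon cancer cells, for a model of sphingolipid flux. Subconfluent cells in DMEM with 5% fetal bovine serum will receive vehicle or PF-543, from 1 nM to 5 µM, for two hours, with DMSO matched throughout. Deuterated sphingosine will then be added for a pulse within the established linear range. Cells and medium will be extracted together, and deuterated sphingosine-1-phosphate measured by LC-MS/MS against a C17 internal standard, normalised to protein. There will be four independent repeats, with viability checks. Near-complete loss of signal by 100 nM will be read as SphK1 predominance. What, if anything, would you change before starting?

The student is measuring how much labelled sphingosine becomes labelled sphingosine-1-phosphate during a short pulse. Two enzymes can do that, SphK1 and SphK2, so the argument depends on whether the inhibitor separates them and whether the product reflects synthesis.

Take selectivity first. PF-543 inhibits SphK1 at low nanomolar concentrations and needs far higher ones to affect SphK2 substantially. At 5 µM I would hesitate to attribute everything to SphK1, but the student draws the conclusion at 100 nM and has a full curve beneath it. That is a sensible place to draw it.

Could serum binding or competition from added sphingosine weaken the drug? Either could shift the curve to the right, but 5% serum is modest, two hours should allow entry, and the dose range would reveal a shift. Neither would create a false loss of signal at low doses. PF-543 can also promote degradation of SphK1, but that still removes the activity we mean to remove.

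Now consider the product. Export could make a cell pellet misleading, but cells and medium are extracted together. Lyase and phosphatases remove some product, but the pulse is within the linear range, and there is no particular reason for low-dose inhibitor to accelerate them enough to mimic near-complete inhibition. The deuterium distinguishes new product from what was already in the cells or serum, while the C17 standard corrects for recovery. Accumulating endogenous sphingosine might dilute the tracer somewhat, but over two hours this is unlikely to hide a dominant second kinase. Matched DMSO and viability checks cover solvent effects and toxicity.

Would a knockout be more convincing? It would allow time for the cells to adapt, whereas acute inhibition addresses the flux they have now. I see no need to add one for this question.

I would run the plan unchanged. If the signal is almost gone by 100 nM, I would be quite confident that SphK1 accounts for most of the measured phosphorylation. My only precaution is to record in the model that the estimate comes from supplied sphingosine under these culture conditions, since internally generated sphingosine may reach the two enzymes differently.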